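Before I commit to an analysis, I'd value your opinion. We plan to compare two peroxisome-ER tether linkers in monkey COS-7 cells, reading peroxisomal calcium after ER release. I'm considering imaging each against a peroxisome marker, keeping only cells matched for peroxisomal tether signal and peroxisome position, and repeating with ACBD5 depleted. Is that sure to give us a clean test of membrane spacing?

The usual comparison pools all transfected cells and credits any difference to spacing, which overlooks that a linker can also change targeting and peroxisome position. This is known qualitatively for one linker pair in human HeLa cells, so treat it as a risk to check in COS-7.

No, your plan is not sure to work. Matching is the first thing to try, but the constructs may share too few comparable cells, and matched cells may still differ in contact extent. It also cannot show that the gaps differ.

Image 24 hours after co-transfection with the sensor, starting with cells of similar total tether brightness. If targeting and position already agree, that confound is unlikely. If they don't, try your matching, and redesign if the populations barely overlap.

Depletion answers a separate question, which is whether a tether can replace ACBD5. For that claim, include control siRNA and a non-bridging construct, and test the tether-by-depletion interaction across independent transfections.

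For spacing, add electron microscopy. Make the claim only if gaps differ while targeting, position and contact extent agree, and otherwise report a construct effect.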